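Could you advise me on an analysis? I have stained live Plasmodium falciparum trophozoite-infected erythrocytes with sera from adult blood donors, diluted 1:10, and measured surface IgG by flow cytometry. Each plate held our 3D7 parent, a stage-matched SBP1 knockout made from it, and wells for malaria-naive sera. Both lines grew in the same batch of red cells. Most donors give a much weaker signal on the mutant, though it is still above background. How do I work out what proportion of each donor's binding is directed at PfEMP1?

Most people would begin by subtracting the mutant signal from the parental signal, and with your lines that is the right choice.

The subtraction can mislead when the mutant is a var promoter knock-down. Such cells appear to keep some surface PfEMP1, which gets counted as other antigens unless it is stripped with mild trypsin. Your mutant lacks SBP1, which is needed to deliver PfEMP1 to the surface, so it already provides a suitable baseline without digestion.

1. In each well, subtract the geometric mean fluorescence of uninfected erythrocytes from that of infected ones.
2. Retain donors whose parental value exceeds the naive mean plus three standard deviations.
3. Subtract each line's own naive mean, giving P for the parent and B for the knockout.
4. Report (P − B)/P as the PfEMP1 proportion and B/P as the remainder.

When you write this up, mention that losing SBP1 might affect other surface proteins too, which would overstate the PfEMP1 proportion. Describe the remainder as pooled other targets, because this comparison cannot identify them.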